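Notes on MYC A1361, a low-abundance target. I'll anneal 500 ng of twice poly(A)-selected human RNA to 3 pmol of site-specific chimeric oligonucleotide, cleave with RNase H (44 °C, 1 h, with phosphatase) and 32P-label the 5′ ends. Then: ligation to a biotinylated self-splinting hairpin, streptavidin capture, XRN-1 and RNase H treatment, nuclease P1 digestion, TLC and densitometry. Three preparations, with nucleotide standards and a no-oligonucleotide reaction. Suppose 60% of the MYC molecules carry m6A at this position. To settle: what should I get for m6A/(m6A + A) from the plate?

Cleavage, labelling and TLC work most cleanly on abundant or purified RNA, where the intended cut supplies most of the ligatable ends. MYC lacks that advantage. Roughly, 500 ng of mRNA is 0.75 pmol, and MYC at 10 to 100 parts per million contributes only 10 to 75 attomoles. The oligonucleotide is therefore in tens of thousands-fold excess or more, free to direct cuts at partial matches elsewhere. Kinase labels all these ends, and their adenosines are almost entirely unmethylated.

Splinted ligation rejects most of them, but its selection is not independent, because the hairpin and chimera recognise overlapping sequence. Wrong fragments that ligate are captured and protected from XRN-1, and no gel removes them by size. Background equal to the MYC signal would turn 60% into 30%, and that needs only about one in ten thousand other transcripts to get through. This is quite plausible. The no-oligonucleotide reaction cannot reveal cuts that require the oligonucleotide.

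The plate will probably read substantially below 0.60, reproducibly, by an amount that cannot be calculated beforehand. The ratio should be treated as a lower bound. To approach 0.60, MYC should first be purified from more RNA with antisense capture probes, with MYC-depleted RNA plus chimera run to measure the background.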